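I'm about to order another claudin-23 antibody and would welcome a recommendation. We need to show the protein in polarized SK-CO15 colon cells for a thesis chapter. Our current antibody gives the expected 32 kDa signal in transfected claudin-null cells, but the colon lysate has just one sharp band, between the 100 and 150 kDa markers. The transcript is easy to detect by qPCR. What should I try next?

Claudins bind one another in epithelia, and complexes that hold together in SDS travel as larger species than the lone protein in a transfected control. Your band could therefore be claudin-23, which has limited precedent at roughly 130 kDa in colonic cells. Postpone the order. Silence the gene with two unrelated siRNAs, include a non-targeting control, harvest at matching confluence and differentiation, and image every lane from top to bottom. If both siRNAs diminish the band, report it as knockdown-sensitive and consistent with an SDS-stable oligomer. If effective silencing leaves it unchanged, it is probably background.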